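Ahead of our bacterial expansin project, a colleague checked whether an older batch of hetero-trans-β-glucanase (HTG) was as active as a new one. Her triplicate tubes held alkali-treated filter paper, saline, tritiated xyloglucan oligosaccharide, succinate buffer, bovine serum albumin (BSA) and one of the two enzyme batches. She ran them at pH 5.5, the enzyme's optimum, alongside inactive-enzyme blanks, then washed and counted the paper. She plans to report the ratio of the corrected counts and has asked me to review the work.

HTG's own activity on cellulose and its stimulation by bacterial expansin peak at different pH values. The enzyme works best at pH 5.5, where stimulation by the expansin EXLX1 is insignificant. Stimulation is strongest at pH 4.5 and moderate at pH 6–6.8. Anyone measuring expansin this way should therefore choose the pH by the contrast between tubes with and without it.

My colleague's tubes, however, contain no expansin. She is measuring the enzyme itself, so its optimum is the right choice and she needs no pH scan. I checked her work against the usual procedure.

1. Wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline in each tube.
2. Add 10 µl containing HTG, 1 kBq of labelled oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Phosphate shifts the pH, so adjust the succinate beforehand until a scaled-up mock mixture reads 5.5.
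3. Incubate sealed at 22°C for 24 hours, using enzyme amounts within the linear range, and stop with 30% formic acid.
4. Remove noncovalently bound label with 6 M NaOH for 12 hours at 20°C, then 6 M NaOH for an hour at 100°C, then running water overnight. Use resistant vessels and face protection for the hot alkali.
5. Scintillation-count the paper and subtract the inactive-enzyme blanks.
6. Divide the older batch's mean by the new batch's mean, allowing for any difference in dilution, and report the uncertainty from the replicates.

She was right to include BSA, which appears to keep HTG from becoming immobilised on the paper. Provided that halving the enzyme roughly halves the corrected counts, her ratio measures the relative activity of the batches. She should report it as planned.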